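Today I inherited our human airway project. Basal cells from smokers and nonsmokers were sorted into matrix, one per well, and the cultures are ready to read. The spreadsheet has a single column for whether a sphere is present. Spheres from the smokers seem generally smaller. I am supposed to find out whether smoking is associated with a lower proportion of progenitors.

Smaller spheres suggest that other clones may be below my detection limit, which could fake a loss of progenitors. I need to passage every well individually into an airway colony assay, using the whole harvest wherever I see little or nothing.

My spreadsheet then needs two more measures: colony-yielding wells over wells tested for frequency, and colonies over fraction plated for each clone's output. I cannot assume the roughly twofold undercount of mammary luminal cells applies to airway. Checking how often sphere-free wells yield colonies in each donor group will show me ours.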